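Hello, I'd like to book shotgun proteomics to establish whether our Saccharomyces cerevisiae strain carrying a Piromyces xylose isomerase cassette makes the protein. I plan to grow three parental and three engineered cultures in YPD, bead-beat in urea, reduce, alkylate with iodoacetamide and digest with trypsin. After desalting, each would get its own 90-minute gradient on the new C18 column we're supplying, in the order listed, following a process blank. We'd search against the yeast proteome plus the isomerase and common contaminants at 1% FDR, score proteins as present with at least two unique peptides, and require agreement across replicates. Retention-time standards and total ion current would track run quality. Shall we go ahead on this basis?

For a presence-or-absence question, the most damaging error would be isomerase peptides appearing in samples that never contained them. A strongly expressed enzyme can linger on a C18 column and satisfy a two-peptide rule in later injections. Your order deals with this, because the blank and all three parental samples run before any engineered material, on a column with no history. Carryover between engineered runs could flatter replicate agreement, but it would still have to originate from a culture that made the protein.

Mistaken identity is also unlikely. S. cerevisiae has no native xylose isomerase, and its aldose reductase and polyol dehydrogenases are unrelated in sequence. Searching the yeast proteome and contaminants alongside the isomerase gives spectra their proper alternative explanations, while two unique peptides recurring across cultures would be hard to attribute to chance matches.

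A false negative could arise if the cassette were silent in YPD. That would matter with a galactose-inducible or glucose-repressed promoter, but these cassettes normally use strong constitutive promoters, and nothing you describe suggests otherwise. An unfractionated 90-minute run will miss some scarce proteins, yet an overexpressed cytosolic enzyme of roughly 49 kDa should provide plenty of tryptic peptides. Bead-beating in urea should recover it even if some is poorly folded. For the same reason, detection will show that the protein is made without establishing that it is active, which is enough for your question.

I would go ahead as planned. The risk of a misleading call looks low, and I am fairly confident that this design will detect the isomerase if your strain makes a useful amount.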